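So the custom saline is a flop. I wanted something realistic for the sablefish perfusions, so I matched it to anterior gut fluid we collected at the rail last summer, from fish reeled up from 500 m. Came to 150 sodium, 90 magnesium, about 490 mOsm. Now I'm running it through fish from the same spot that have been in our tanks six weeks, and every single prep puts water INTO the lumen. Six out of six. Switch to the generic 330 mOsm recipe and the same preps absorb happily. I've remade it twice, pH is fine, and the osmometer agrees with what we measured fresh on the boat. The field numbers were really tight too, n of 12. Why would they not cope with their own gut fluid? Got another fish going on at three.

It probably isn't their normal gut fluid. Reeling fish up from 500 m likely pushes seawater into the gut, and a mix of roughly one quarter seawater with resting gut fluid gives about 490 mOsm, with more sodium and less magnesium. Your twelve field fish all had the same ride, so tight numbers don't rule that out. A real difference at depth is possible too, but either way your saline is probably some 150 mOsm above your tank fish's plasma, so it draws water into the lumen. Absorption on the generic recipe shows that the preps are working.

Here is what I'd do for three o'clock.

1. Before perfusing, tie off and drain the anterior and posterior intestine separately, and take plasma. Measure osmolality now and freeze the rest for ions. Gut fluid close to plasma, with less sodium and more magnesium than at the rail, would support seawater entry during capture.

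2. Start with the generic saline to establish baseline absorption.

3. Dilute some custom saline two parts to one with deionised water, giving about 330 mOsm, 100 mM sodium and 60 mM magnesium. Recheck pH and get it within about 10 mOsm of plasma, or of the serosal bath if the gut is isolated. Run that next. I'd expect absorption to return, though perhaps more slowly than on a generic saline richer in sodium chloride.

4. If time allows, run the diluted saline brought back to 490 with about 160 mM mannitol. Water entering the lumen again would show that osmolality is enough to explain it. Finish on the generic to check viability, and flush the dead volume at each change.

If the diluted version still causes secretion, stay with the generic today, then test magnesium separately at constant osmolality, since poorly absorbed salts hold water in the lumen.

Dilution is only a stopgap, because it preserves the distorted ion ratios. Base the final recipe on fluid from five or six tank fish held at habitat temperature, unfed and unhandled for at least four days, and keep your six existing runs as a hyperosmotic challenge.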